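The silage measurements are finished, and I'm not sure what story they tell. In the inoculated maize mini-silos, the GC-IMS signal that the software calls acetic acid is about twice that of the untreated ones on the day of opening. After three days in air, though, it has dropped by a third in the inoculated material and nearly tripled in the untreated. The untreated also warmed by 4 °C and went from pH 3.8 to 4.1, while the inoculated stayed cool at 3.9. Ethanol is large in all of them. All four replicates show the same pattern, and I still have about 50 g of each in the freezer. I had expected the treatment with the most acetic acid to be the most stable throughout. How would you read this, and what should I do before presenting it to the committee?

Your expectation probably holds, but that signal may not be acetic acid. The untreated began spoiling, and yeasts can produce ethyl acetate and diacetyl, which mimic the acid on some 5%-phenyl column setups, though not all. Alternatively, acetic acid bacteria oxidised ethanol and the rise is real. The inoculated stayed stable, probably losing volatiles through evaporation and oxidation.

Before presenting, I would do three things:

1. Run all three standards separately. If they overlap, try a polar column. Spike acid into inoculated silage at matched pH: if the signal doesn't grow, the label is doubtful.
2. Extract 10 g of each frozen sample in 90 mL water and measure acetic acid, lactic acid and ethanol by HPLC or enzyme kits, since pH and ethanol distort headspace signals. Report these values. More acetate with less ethanol suggests bacteria, while flat or falling acetate suggests yeast products.
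3. Plot each silo, leading with temperature and pH as your strongest evidence.

Present the microbial explanation as a hypothesis, because reliable counts need unfrozen silage.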